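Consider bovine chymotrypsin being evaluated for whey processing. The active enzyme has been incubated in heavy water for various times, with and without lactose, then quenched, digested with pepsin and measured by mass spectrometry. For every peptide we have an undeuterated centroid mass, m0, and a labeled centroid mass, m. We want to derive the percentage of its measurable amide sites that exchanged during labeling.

Ordinarily one normalizes to a single sample deuterated in denaturant, but a protease may destroy parts of itself in that sample.

Suppose a peptide has N measurable amides, of which a fraction f exchanges at deuterium fraction d. If analysis retains a fraction r of the label, m − m0 ≈ Nfdr. Complete exchange gives mFD − m0 ≈ Ndr. Therefore, percent uptake = 100 × (m − m0)/(mFD − m0).

Because N and r are peptide-specific, cancellation requires the identical peptide. Any chymotrypsin still active in guanidine could cut it after an aromatic residue, leaving no denominator. Hence we saturate the folded enzyme with a tight-binding active-site inhibitor and verify inactivity first.

A covalent adduct, however, changes the catalytic peptide's mass. Its denominator must come from a parallel uninhibited tube, provided it survives there.

Both tubes receive reductant and 6 M deuterated guanidine for about three hours at 25 °C, with d and workup matching the samples.

Support comes from a different protease, so look for inhibitor-dependent recovery of peptides to establish whether chymotrypsin is affected.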